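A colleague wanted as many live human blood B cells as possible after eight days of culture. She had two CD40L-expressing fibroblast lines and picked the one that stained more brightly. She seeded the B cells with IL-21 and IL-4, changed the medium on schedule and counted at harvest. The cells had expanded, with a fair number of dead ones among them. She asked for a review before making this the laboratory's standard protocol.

The usual approach is to take the strongest feeder and add IL-4 for survival, but this pairing can be the worst available. With CD40L feeders and IL-21, even 1 ng/mL IL-4 can lower viability and yield, and high CD40L deepens the loss. Her single recipe could not reveal this, because the cells still grew.

The main correction is to remove IL-4 and use about 10 ng/mL IL-21 alone. The bright line should then be fine. If she later needs IgE, she should expect a better first week on plentiful low-expressing feeders, about 4,000 per 1,000 B cells in a 96-well plate. IL-4 would go in only at seeding, titrated from about 0.1 ng/mL, with just IL-21 replenished.

Before fixing the protocol, she should check it as follows.

1. Cross IL-4 (absent or present), feeder line and feeder density in randomised, replicated wells from several donors. Zero IL-4 is essential, since every positive dose may carry a cost.
2. Measure absolute live B-cell counts and viability on day eight.
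3. Code the levels as −1 and +1, fit main effects and interactions, and drop unsupported terms. For IL-4 (A) and expression (B), use y = b0 + b1·A + b2·B + b12·A·B. Changing to the bright line shifts y by 2(b2 + b12·A), so a negative b12 indicates antagonism.
4. Plot individual wells coloured by factor level, comparing the lines separately with and without IL-4.
5. Refine influential doses in a three-level Box–Behnken design with squared terms, then confirm the recipe in new donors.

The evidence for this advice is limited to one pair of non-irradiated feeder clones, and donor variation is poorly known, so her own ranking should decide. IL-4 may still help without IL-21 or with B-cell receptor stimulation.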